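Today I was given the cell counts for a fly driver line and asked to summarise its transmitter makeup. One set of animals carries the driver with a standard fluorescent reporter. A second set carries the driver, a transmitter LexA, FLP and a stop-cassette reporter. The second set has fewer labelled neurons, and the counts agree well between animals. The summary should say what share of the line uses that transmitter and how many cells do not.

The usual calculation divides the intersection count by the parent count and subtracts for the rest, but it assumes that every intersection cell lies within the counted parent pattern. These are different genotypes with different reporters, so even a smaller, reproducible count can include outside cells. Supposed subsets can total nearly twice their parent. The evidence for that is narrow and the cause unsettled, so I must test this line.

I will count the parent and its cholinergic, GABAergic and glutamatergic intersections under matched conditions, then add the three. An excess beyond counting error means overlap, outside cells or both, while a match could hide offsetting errors. GABA staining of each intersection will test purity and overlap. I will also compare positions, projections and brightness, and look for leak without FLP.

The share itself must come from the parent genotype. In each animal, I will divide cells positive for both reporter and transmitter marker by all reporter-positive cells, using anti-GABA or in situ hybridisation for ChAT and VGlut. Until then, I will list each count with its genotype, spread and sample size, without a share or remainder.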